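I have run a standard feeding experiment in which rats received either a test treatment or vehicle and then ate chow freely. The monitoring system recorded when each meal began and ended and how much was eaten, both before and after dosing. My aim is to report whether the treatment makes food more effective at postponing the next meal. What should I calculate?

Model each interval against estimated gut contents. Dividing interval by meal size ignores leftovers from earlier meals and mixes baseline waiting with the delay that food causes.

Begin at zero after a long pause before dosing. Across each gap, let contents x fall to max(0, √x − k × gap/2)², then add the next meal's grams. Give both groups the k that best predicts held-out vehicle intervals. Using x at each meal's end, fit `interval ~ x * group + (1 | animal)` separately for light and dark. Compare slopes and predicted intervals at equal fullness.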